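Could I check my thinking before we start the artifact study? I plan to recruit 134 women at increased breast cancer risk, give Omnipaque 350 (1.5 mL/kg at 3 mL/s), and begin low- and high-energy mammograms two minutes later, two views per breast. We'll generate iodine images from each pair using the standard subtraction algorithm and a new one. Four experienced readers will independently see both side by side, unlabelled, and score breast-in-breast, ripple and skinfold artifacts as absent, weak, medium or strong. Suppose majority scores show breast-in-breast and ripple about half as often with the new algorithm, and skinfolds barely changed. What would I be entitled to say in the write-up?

Let me start with what could differ between the two images. Both come from the same exposures, so contrast timing, breast thickness, compression and patient movement are identical. That leaves the processing as the source of any real difference.

Could the readers be creating one? They might learn to recognise the new algorithm's appearance, and side-by-side viewing can sharpen small contrasts. But they are scoring independently, without labels, and a general preference for one look should also improve its skinfold scores. A halving of two artifacts with the third barely moving is hard to explain that way. I'd randomise left and right placement and be comfortable with it.

The pattern also makes physical sense. Breast-in-breast arises largely from scatter and thickness variation, and ripple from slight movement between exposures, both of which processing can correct. A skinfold is a physical positioning feature and may well be harder to remove.

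For the analysis, use paired comparisons that account for the four views coming from one woman, and report absolute frequencies, severity, confidence intervals and reader agreement. Your endpoint is artifact visibility, so keep the claim to that, as cancer detection would be a separate study.

Provided the intervals support it, you can say that in women at increased risk, imaged on your system, the new algorithm roughly halved the frequency of reader-scored breast-in-breast and ripple artifacts compared with standard subtraction, with little change in skinfold artifacts.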